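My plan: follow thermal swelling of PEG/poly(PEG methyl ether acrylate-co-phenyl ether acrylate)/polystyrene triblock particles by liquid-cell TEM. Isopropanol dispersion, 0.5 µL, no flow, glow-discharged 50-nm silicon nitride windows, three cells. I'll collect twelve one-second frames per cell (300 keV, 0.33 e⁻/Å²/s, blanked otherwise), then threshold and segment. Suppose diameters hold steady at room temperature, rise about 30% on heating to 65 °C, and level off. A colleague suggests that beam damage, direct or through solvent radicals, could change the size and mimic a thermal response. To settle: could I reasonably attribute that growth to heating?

Your colleague's mechanism is real, since irradiation can cut or crosslink PEG and acrylate chains, and scission could let a particle swell. Here, though, it would have to produce a 30% rise in diameter, roughly 2.2 times the volume, from a total exposure of about 4 e⁻/Å². That isn't chemically negligible, but it is low for liquid-cell TEM. Isopropanol also largely avoids the hydroxyl radical chemistry that makes water so damaging, and the aromatic units are comparatively radiation tolerant.

The timing helps too. Damage should track accumulated exposure, so you would expect some drift in the room-temperature frames. To mimic your result, it would have to stay invisible until heating and then saturate within a few more frames. That is possible, but less likely than the phenyl ether acrylate block becoming better solvated in warm alcohol while the insoluble polystyrene holds the particle together and limits its expansion.

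Thresholding could also shift the apparent edge as contrast or liquid thickness changes. However, the edge would have to move outward by 30% of the radius in all three cells, which is unlikely for clearly resolved particles. A few radial intensity profiles would confirm this.

So yes, you could reasonably attribute the growth to heating, most likely through solvent uptake by the middle block. For a direct answer to your colleague, finish each run with one frame of a previously unexposed area at 65 °C. I would expect those particles to be swollen already.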